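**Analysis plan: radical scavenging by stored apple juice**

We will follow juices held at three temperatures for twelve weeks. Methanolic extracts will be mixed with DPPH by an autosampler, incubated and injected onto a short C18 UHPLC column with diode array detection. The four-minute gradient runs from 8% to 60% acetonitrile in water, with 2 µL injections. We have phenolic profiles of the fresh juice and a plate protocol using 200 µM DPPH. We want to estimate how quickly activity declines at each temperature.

The customary approach would carry over the 200 µM recipe, but a water-rich separation itself turns DPPH into DPPH-H. Controls could lose their entire radical peak, even at 1 mM. Our short run offers little protection, since the loss depends mainly on water content. We will therefore establish the working concentration before analyzing any juice.

1. We will use acid-free eluents, because acid can add peaks and spoil the separation of the two forms.

2. We will inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the final gradient and injection volume.

3. We will integrate the radical at 517 nm and the earlier DPPH-H peak at 330 nm, and plot their ratio against concentration.

4. We will select a concentration above the start of the plateau, after ruling out detector saturation. Our provisional choice is 2.5 mM. It has little backing beyond a single column, so we will extend the series if the ratio is still rising and repeat it after any change of column, gradient or volume.

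5. If that choice stands, five volumes of 3 mM DPPH will receive one volume of extract, or methanol for controls. Incubation will last 50 minutes, with extract strength set to keep the remaining radical within the calibrated range.

6. Flavone will serve as an inactive check. Mixing should change neither its peak nor the radical's. We will also rerun selected mixtures with a less aqueous start.

7. Inhibition will be 100 × (control area − sample area)/control area. We will inspect the calibration intercept regardless of R², because a fixed loss L at concentration C inflates this value by C/(C − L).

8. For absolute values, we will first convert areas to concentrations, then plot radical consumed against storage time at each temperature.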